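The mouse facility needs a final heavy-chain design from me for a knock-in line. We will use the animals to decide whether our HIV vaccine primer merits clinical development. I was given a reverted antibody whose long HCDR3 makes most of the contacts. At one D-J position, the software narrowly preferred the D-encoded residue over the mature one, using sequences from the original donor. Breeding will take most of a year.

Our clinical decision will rest on whether these mice carry a precursor typical of people. The software addressed one donor's history. Other people trim and fill their junctions independently, so both of its options could be unusual.

Before ordering, I will search deep repertoires from several HIV-unexposed humans. With templated D and J residues reverted, my pattern will cover the D motif through the J-encoded loop end, anchored there and correctly spaced. The doubtful site becomes a wildcard, mutated D sites accept germline or mature residues, and the V-D side can be anything. Our loop length comes first, with neighboring lengths added if needed.

The mouse gets whichever amino acid has the largest fraction of matches, counting a clonotype once per person. That holds even if our primer then struggles. I will check that the leader recurs across people and withstands removing each, and tell the team if scant or close counts leave it uncertain.

This choice is not proven to predict human priming, so I also want binding tests on assorted natural junctions before the clinical decision.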